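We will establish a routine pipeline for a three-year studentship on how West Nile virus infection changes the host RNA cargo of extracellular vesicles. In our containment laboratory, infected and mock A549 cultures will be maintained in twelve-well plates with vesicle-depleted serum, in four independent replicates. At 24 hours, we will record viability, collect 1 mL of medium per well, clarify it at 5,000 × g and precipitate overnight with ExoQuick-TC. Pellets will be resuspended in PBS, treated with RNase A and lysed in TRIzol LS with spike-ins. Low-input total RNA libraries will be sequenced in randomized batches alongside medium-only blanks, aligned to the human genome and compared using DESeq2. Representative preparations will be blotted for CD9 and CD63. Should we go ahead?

Before committing three years to this pipeline, consider what each pellet will contain. Residual serum RNA is a modest concern, because both arms share the medium and you have blanks. Cell death could add fragments that survive 5,000 × g, but sampling at 24 hours and recording viability provide some protection. One millilitre will yield little RNA, although low-input libraries may cope.

The larger problem is that only the infected medium contains virus. West Nile virions are roughly 50 nm across, will remain in suspension during clarification, and are likely to precipitate with ExoQuick alongside vesicles. Their envelope protects their RNA from RNase A. The polymer also collects protein complexes, which can shield host RNA and may be released more abundantly during infection. You would therefore be comparing different mixtures of particles, and CD9 and CD63 blots would show only that vesicles are among them.

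Aligning to the human genome does not undo this. Viral RNA could take up much of each infected library, leaving sparse host counts and dropouts that resemble selective depletion. DESeq2 can adjust for depth, but it cannot recover unsampled transcripts. Any host RNA associated with virions or precipitated complexes would also align normally and be counted as vesicle cargo. Spike-ins added at lysis cannot identify its carrier, and medium-only blanks contain none of this material.

I would not adopt the pipeline yet, and would make two changes. First, replace precipitation alone with CD9/CD63/CD81 immunocapture in both arms, scaling up the cultures as needed and accepting that this selects a vesicle subset. Size exclusion would separate virions poorly. Second, pilot that isolation on infected medium and on mock medium spiked with purified virus, measuring envelope protein and viral reads to assess carryover. I am confident that co-precipitation is a substantial risk, though less sure how much it would distort the host profile.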